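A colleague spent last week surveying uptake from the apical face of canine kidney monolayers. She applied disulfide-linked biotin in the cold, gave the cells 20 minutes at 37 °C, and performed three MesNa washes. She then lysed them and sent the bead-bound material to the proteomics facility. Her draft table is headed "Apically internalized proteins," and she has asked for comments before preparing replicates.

Add a monolayer that is labeled and stripped but never warmed, and quantify it before making replicates. Three washes do not guarantee complete cleavage, and any biotin left outside can put a stationary protein in this table.

She cannot borrow a background figure. HeLa cells alone retain anywhere from less than 0.1% to around 2%, depending on the lab, and the damage depends on uptake, which also varies. She should measure both by flow cytometry of fixed, permeabilized cells stained with fluorescent streptavidin, setting unstripped cells to one. For residual r and background-subtracted uptake f, the false share is r(1 − f)/[f + r(1 − f)]. A 1% residual with 3% uptake would make about a quarter of the signal spurious.

If her share is troublesome, she should follow stripping and quenching with 30 cold minutes in 25–50 µg/mL free streptavidin, while membranes are intact. Extensive washing must precede lysis, or recovery will suffer. Each peptide then needs its area in the identically handled cold control deducted.

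Experience across laboratories is mixed. She should verify that blocked controls resemble unlabeled cells and that warmed cells keep their internal signal.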